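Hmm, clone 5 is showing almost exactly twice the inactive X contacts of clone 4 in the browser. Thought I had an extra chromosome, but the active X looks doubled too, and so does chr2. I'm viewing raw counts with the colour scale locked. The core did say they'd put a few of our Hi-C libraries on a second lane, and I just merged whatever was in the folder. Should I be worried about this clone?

Probably not. Clone 5 most likely just has twice the reads. Raw counts scale with sequencing depth, so a second lane would double both Xs and chr2 together on a locked colour scale. An extra X would raise that homolog relative to the autosomes.

I'd check the merge before using the data, though:

1. Compare the input files and read totals with the core's sample sheet. Two different lanes carrying clone 5's index would explain it. You can read the flowcell and lane from the FASTQ headers.
2. Make sure nothing went in twice, such as individual lanes plus an already combined file. Repeated read names will reveal this. Rebuild from the unique files if so, and likewise if another sample slipped in.
3. Check that duplicates were removed after merging. Two lanes of one library share PCR duplicates, which separate processing misses.
4. Divide each X homolog's contacts by total autosomal contacts in each clone. Similar ratios mean there is no sign of a gain, whereas an extra copy throughout the clone would roughly double one ratio.

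For figures and comparisons, downsample both clones to the same number of unique valid pairs and balance the matrices. Do the copy number check before balancing, which can hide real gains. If the ratios match and the files are right, carry on with clone 5.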